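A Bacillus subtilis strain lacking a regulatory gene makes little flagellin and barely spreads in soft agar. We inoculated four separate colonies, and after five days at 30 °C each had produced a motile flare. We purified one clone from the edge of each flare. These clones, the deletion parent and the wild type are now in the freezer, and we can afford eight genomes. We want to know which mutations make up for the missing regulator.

Start with how a cell reaches the edge. It can get ahead by overcoming its defect or by spreading faster in a way that would also help a normal cell. Within days, one lineage can do both.

Suppose general improvement comes mostly through one gene, while suppression can come through any of six genes in a pathway. The first gene may then be mutated in every escaper, while each suppressor gene appears once. Counting hits picks the wrong gene, and a significance test cannot help, because that gene really was selected.

Wild type has no defect to suppress but still gains from spreading faster. Selecting it therefore exposes the general adaptations, and the procedure follows.

1. Take independent wild-type colonies through the same medium, temperature, lighting and five days. Purify their edges identically, even if they look normal.
2. Sequence both unselected parents, four escapers and two wild-type edge isolates.
3. Subtract each parent's variants from its descendants, including large deletions. Compare by gene, treating genes hit in both backgrounds as probable assay adaptations.
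4. Group the remaining changes by operon and pathway, favoring those that should counteract the deletion.
5. Allow for missed adaptations. If a gene is mutated in a fraction f of selected wild-type lineages, one control misses it with probability 1 − f, so n independent controls miss it with probability (1 − f)^n. That is one quarter for f = 0.5 and n = 2. Sequence any ambiguous gene in more controls.
6. Check flagellin production. Rebuild the candidate and the shared adaptation separately and together in the unselected mutant, and put the adaptation into wild type. Score spreading early, before new suppressors arise.

The evidence behind this reasoning is limited, and shared mutations may contribute to rescue, so report only candidates until step 6 is done.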